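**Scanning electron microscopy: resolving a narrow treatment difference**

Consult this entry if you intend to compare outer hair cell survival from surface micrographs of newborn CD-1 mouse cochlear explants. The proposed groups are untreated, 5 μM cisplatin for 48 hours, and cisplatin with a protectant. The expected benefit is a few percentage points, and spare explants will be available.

Scoring each hair bundle as a cell ignores what lies underneath. In these explants, cisplatin leaves somewhat under one outer hair cell in ten with a phalloidin-stained bundle but no detectable body. Electron micrographs could include such remnants too, so check first.

Stain spares from every group with phalloidin, anti-myosin VIIa for bodies, and a nuclear dye. Focus downward and score the fraction of bundles lacking bodies. If fractions are similar across groups, or small beside your expected benefit, compare micrographs. Otherwise, switch to fluorescence and count only cells with both parts throughout.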